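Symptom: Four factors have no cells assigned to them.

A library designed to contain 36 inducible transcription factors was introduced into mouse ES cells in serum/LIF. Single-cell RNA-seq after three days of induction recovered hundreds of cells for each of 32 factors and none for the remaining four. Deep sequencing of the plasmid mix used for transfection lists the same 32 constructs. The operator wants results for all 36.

Repair the library in the usual way. Factors can disappear from a three-day harvest because potent ones change expression within a day, after which their cells divide slowly and die more often. That kind of loss calls for harvesting at about 24 hours. Here, however, the four constructs were already missing from the plasmid mix, so they never entered the cells, and no earlier harvest could recover them.

Verify their inserts and barcodes, prepare fresh plasmid, and screen them alongside controls. Analyze the other 32 normally, since each has ample cells.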